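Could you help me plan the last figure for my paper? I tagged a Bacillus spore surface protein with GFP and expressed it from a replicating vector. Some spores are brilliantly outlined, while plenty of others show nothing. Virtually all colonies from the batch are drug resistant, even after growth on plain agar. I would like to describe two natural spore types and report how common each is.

A quick write-up could present an effect of the vector as natural variation. Plasmid fusions can yield many dark spores even when nearly all keep the marker, since resistance does not guarantee expression or assembly. First integrate one copy, with its native promoter, at a neutral chromosomal site. For both strains, choose several hundred spores in brightfield and score them against untagged controls, across independent batches. Integration usually gives weaker signal in a large majority, though evidence beyond one species is lacking. If your dark class largely disappears, drop the two-type claim.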